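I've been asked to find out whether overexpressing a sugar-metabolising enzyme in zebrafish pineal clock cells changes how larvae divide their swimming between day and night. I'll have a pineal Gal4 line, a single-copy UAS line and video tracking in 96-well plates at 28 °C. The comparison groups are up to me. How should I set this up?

My instinct is to use siblings carrying one transgene each. But then the controls would lack the entire imposed product, when I care about just one of its properties. Whatever follows from merely having such material around would be scored as its special function.

Cytometrists meet this with mast cells, which bind antibodies nonspecifically. A tube with the antibody left out can't show that sticking, so they substitute a matched, irrelevant antibody.

My single-transgene siblings would be the tube with something left out. If making extra protein affects pineal cells, I'd invent a behavioural role for this enzyme. I don't know that it does in fish. In flies, though, unrelated proteins driven by tim-Gal4 can shift day/night activity while free-running period and rhythm strength stay normal, and driver-only and UAS-only controls can't expose it.

So I'll express two unrelated proteins, β-galactosidase and luciferase, from the same pineal driver, matching background and copy number. I'll track them together with the enzyme larvae and all single-transgene controls. Comparing each with its own controls should tell me whether fish share the problem. I'll call the enzyme's effect specific only if it differs from both substitutes as well as its siblings.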